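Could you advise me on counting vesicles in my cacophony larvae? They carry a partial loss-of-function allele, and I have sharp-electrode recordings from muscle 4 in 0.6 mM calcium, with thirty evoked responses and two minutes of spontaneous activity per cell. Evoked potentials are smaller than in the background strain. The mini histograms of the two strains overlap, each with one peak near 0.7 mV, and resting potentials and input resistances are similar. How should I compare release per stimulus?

Use the ordinary ratio. Minis become a misleading unit at hyperexcitable terminals, such as those with gain-of-function calcium channels, where they can stay enlarged even in tetrodotoxin, probably through multivesicular release. Those terminals need quantal size measured from evoked responses in low calcium. Your allele reduces channel function and your minis match controls, so that concern does not apply. For each cell, take the mean mini as q and calculate m = V/[q(1 − V/D)], where V is the mean evoked amplitude and D is reversal potential minus resting potential. Then compare the strains.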